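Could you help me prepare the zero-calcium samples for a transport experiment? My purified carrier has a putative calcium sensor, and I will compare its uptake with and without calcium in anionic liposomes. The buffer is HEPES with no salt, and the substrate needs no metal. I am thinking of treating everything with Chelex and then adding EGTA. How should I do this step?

Stripping out calcium without replacing it can itself stop uptake in these liposomes. Citrin shows this, mimicking regulation, and your carrier may too. Cleaner buffers will not prevent it. Treat yours with Chelex 100 at 3 g/L, remove the resin, and then add magnesium to both conditions. Use 5 mM EGTA, matched pH and about 1.5 mM free magnesium as a first guess, comparing zero added with 1 mM free calcium. Increase magnesium if stimulation remains. Attribute it to the sensor only if it persists and an active sensor-free version lacks it.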